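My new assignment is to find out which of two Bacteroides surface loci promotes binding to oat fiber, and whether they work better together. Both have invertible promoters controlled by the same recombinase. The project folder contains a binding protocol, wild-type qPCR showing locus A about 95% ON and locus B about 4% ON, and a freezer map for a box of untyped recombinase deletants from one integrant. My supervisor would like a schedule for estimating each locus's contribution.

Both switches lean hard to one side, and the whole box descends from a single integrant. I probably own many copies of A-ON/B-OFF. Separating the two contributions requires all four states, so strain construction has to lead the schedule.

Could I just make more deletants? Assuming independence, B alone occurs at 0.05 × 0.04 = 0.002. With n = ln(0.05)/ln(1 − p), I would need about 1,500 independent clones for a 95% chance of seeing it. Temporarily returning the recombinase on a plasmid is more promising, because that can flatten the skew. Here is my order of work.

1. I verify one markerless deletant from the box.
2. I clone the intact recombinase, with an active promoter, into a replicating E. coli–Bacteroides shuttle plasmid, which can later be lost. I introduce it and maintain selection.
3. I compare orientation PCRs with those of the parent and wild type, extending growth or adjusting expression until each switch is plentiful in both directions.
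4. I passage several cultures without drug until patching reveals sensitive colonies. Losing the plasmid fixes their new states.
5. I type these, recalculate n from the early counts, and restreak several independent isolates per state.
6. I confirm by PCR that vector and recombinase are absent and that each switch holds through passage. A second enzyme acting on these sites would defeat the plan.
7. I sequence the switches for differences in repeat number and measure both transcripts in all four states.

That last step matters for interpretation. One ON locus can greatly raise expression of the other, which could masquerade as cooperation in binding. I also need fiber-free settling controls, since clumps could be scored as bound cells.

Loss of skew is documented for only one enzyme, so I will not promise equal yields or a curing date. I will reserve time for allelic exchange in case the plasmid persists or a state never emerges.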